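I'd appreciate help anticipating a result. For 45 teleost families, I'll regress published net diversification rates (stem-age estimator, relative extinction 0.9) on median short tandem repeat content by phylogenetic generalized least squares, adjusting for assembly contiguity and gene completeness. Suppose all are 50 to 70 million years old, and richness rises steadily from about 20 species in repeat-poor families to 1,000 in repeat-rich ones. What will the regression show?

Let's put numbers into the estimator. With relative extinction at 0.9, the rate is ln(0.1n + 0.9) divided by stem age. At 60 million years, we get about 0.018 per million years for 20 species and 0.077 for 1,000.

Could the assumed extinction value be creating that difference? If we set it to zero, we get 0.050 and 0.115. The rates shift, but at a given age any shared value preserves their order. To erase the trend, true relative extinction would have to rise systematically with repeat content, for example from zero in the poorest families to about 0.98 in the richest. Nothing here suggests that.

Could age blur it? An age of 50 million years gives a 20-species family 0.021, while 70 million years gives a 1,000-species family 0.066, so even the least favourable pairing leaves a threefold gap.

We would also lose power if repeat content nearly duplicated assembly quality or a single deep phylogenetic split, but we have no indication of either.

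We should therefore see a clear positive slope, very likely significant after adjustment, with rates rising about fourfold, from roughly 0.02 to 0.08 per million years. Because the ages are similar, this essentially says that repeat-rich families have more species, without establishing that repeats caused it.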